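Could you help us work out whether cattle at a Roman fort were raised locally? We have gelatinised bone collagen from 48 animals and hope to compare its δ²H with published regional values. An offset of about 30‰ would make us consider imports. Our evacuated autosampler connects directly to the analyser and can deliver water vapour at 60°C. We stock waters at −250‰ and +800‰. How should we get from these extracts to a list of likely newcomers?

Your list depends heavily on the correction for exchangeable hydrogen. After two hours of online equilibration at 60°C, expect about 6% to exchange, roughly 5–10%. The customary 17–25% comes largely from offline procedures and may include re-adsorbed moisture. It is a poor guide even when halved.

Consider collagen at 0‰. Exchanging 6% with your light water brings it to about −15‰. Correcting that with an assumed 20% returns about +44‰, enough to make a local cow look imported. I would proceed as follows.

1. Weigh two 0.3–0.4 mg portions per animal into silver capsules. Add open keratin standards, sealed reference waters and caffeine, which has no exchangeable hydrogen, to each run.

2. Flush the carousel at 200 mL/min for at least 20 minutes and evacuate it. Equilibrate one batch with each water for two hours at 60°C.

3. Remove leftover vapour and analyse over chromium at 1100°C without admitting air.

4. Judge the run by its standards, aiming for precision near 2.5‰. Expect paired portions to differ by about 60–65‰.

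5. Calculate each animal's fraction as f = (δheavy − δlight)/(1050α), stating the fractionation factor α. Accept 5–6% as normal. Check vapour supply if f approaches zero, and moisture or contamination if it is well above 11%.

6. Calculate δex = α(δwater + 1000) − 1000, then δnon-exchangeable = (δtotal − fδex)/(1 − f).

7. Find out how the regional samples were equilibrated and whether their f was measured. If the methods are not comparable, run known local cattle yourself. Only then apply your 30‰ screen, treating outliers as candidates, since diet also affects δ²H.

There is no agreed fraction for collagen, and laboratories report mixed results. Verify the expected separation on a few extracts before committing the rest.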